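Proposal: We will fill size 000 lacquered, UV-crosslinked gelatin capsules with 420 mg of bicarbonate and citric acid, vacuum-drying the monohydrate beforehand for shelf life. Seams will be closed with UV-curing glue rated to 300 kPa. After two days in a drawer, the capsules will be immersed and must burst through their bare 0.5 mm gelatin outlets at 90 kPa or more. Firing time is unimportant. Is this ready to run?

Review: Seam leakage is the natural worry, but the glue's rating is over three times your target. My concern is that pressure has to accumulate behind a barrier that is itself soaking. Such a barrier probably weakens by the minute, so anything that delays the pressure lets it open at a lower value.

Here the barrier is the outlet, and the delay comes from drying. Little water crosses the lacquer, and the acid's crystal water helps drive the reaction. Expect its removal to cost about 60% of the burst pressure, leaving you well short of 90 kPa.

Please leave the acid undried and dry the air instead. Use 1.2 parts bicarbonate to one part monohydrate by mass, and mix, fill and seal at 15–19% relative humidity. Heat-seal the capsules into foil pouches in that same air. Store them at room temperature without desiccant, since both cold and desiccant make the shells brittle.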